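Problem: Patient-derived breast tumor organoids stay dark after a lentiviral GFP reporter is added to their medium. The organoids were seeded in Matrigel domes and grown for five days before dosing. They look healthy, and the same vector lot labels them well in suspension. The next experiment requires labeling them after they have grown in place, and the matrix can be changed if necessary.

Set Matrigel lets very little vector reach the organoids. Reseed near the surface of a cold 1:1 mixture of Matrigel and packed 0.5 wt% alginate microgels, set it at 37 °C for 5–10 minutes, and add vector to the medium when needed. Expect close to nine in ten organoids to contain labeled cells. Although Matrigel still fills the gaps and conventional alginate has a tight mesh, neither fact predicts delivery through this mixture. Evidence covers one organoid type and reporter, so first check a few wells against pure Matrigel, suspension-transduced and vector-free controls.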